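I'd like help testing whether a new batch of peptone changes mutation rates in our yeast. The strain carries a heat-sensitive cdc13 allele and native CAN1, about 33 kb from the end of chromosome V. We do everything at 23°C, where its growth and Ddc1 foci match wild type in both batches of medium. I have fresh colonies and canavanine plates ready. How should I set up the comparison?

A standard fluctuation assay will do. Reporter position matters when capping is partly compromised, as at a semi-permissive temperature, because a few cells can then carry long, highly mutable single-stranded tracts without slowing the culture. Your cells stay at 23°C with no excess checkpoint foci in either medium. Those are fully permissive conditions, so use the strain and reporter as they are.

1. Start at least twelve independent cultures in each medium from small inocula. Use more if a change of twofold or less would matter to you.
2. Grow them side by side to saturation at 23°C.
3. Spread known volumes on one batch of canavanine plates, and spread dilutions on nonselective plates. Incubate these at 23°C too.
4. Work out each culture's viable total N and resistant fraction f, then solve μ = f/ln(Nμ) numerically for its rate.
5. Report the median and 95% confidence interval for each medium.

You can read a reproducible difference in the usual way, as an effect of the peptone batch.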